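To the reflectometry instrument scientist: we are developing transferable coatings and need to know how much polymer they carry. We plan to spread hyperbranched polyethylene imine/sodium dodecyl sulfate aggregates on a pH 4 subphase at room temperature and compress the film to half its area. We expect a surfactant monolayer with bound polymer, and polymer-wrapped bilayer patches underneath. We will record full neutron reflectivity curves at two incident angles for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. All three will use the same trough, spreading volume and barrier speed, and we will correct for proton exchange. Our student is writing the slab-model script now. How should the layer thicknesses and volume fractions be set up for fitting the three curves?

Your three curves carry different information. Deuterated surfactant on air-matched water mainly gives the surfactant amount, ordinary surfactant on D2O locates the hydrogenous material, and deuterated surfactant on D2O is the most sensitive to polymer. Fitting them with one structure assumes that all three preparations leave the same film.

Proton exchange is already covered, and the small acidity shift in D2O should matter little because the polymer is highly charged around pH 4. Chain deuteration should barely alter molecular dimensions or monolayer packing. Using one trough and barrier speed removes most mechanical differences.

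However, isotopes also change density. D2O is about a tenth denser than air-matched water, and deuteration makes the surfactant heavier. Your aggregates could plausibly be close to neutral buoyancy, so ordinary ones may float on D2O while deuterated ones sink in air-matched water. Equal spreading volumes therefore need not leave equal amounts at the surface. The monolayer should be fairly insensitive because excess material can leave it on compression, but the patches hold that excess, so their coverage could differ considerably. Forcing a common coverage could push the mismatch into the weakly scattering polymer, giving a good fit with the wrong loading.

Freeing everything would leave the polymer undetermined. The sensible division is between local structure, set by molecular packing, and patch abundance, set by preparation.

I would share all thicknesses, the monolayer composition and the internal patch composition across the curves, but fit a separate patch coverage for each. Fix the tail fraction in the monolayer at one, tie headgroup amounts to tails through molecular volumes, and let water fill the remainder beneath. Each patch slab then has its shared composition multiplied by that curve's coverage. Report polymer loading for each preparation, and check its correlation with coverage before quoting an uncertainty. I am fairly confident in this parameterization, although unequal coverage remains an expectation that the fit may not bear out.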